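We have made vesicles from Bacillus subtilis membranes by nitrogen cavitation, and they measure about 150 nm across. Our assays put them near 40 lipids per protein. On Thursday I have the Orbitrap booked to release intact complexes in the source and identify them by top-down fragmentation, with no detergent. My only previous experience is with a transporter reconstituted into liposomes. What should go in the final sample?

The standard move is to strip out glycerol and add a strong supercharger from a liposome recipe, but that recipe addresses up to 1,000 lipids per protein. At 40, you have far less lipid to disperse, and your crowded vesicles are liable to clump before you collect the roughly 2,000 microscans each fragmentation spectrum needs.

Use glycerol itself as the supercharger. Its mild effect should be enough to free the complexes, and it stabilizes membranes during long sprays. After cleanup on a 100 kDa filter, make the sample 500 mM ammonium acetate, 5% (v/v) glycerol and about 300 μg/mL protein.

Load uncoated 4–5 μm tips and apply 1.2–1.5 kV through a platinum wire. Begin around −160 V desolvation and 300 °C, leaving the collision cell near 5 V for surveys.

Since 5% is not an established optimum, start Thursday by spraying aliquots with and without glycerol, keeping tip size, position and settings the same. Look for more resolved complexes and a signal that survives a full acquisition.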